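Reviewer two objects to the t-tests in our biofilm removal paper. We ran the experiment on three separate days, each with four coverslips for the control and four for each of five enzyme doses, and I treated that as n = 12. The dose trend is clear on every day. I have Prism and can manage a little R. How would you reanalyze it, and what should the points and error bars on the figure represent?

The reviewer has a point, because coverslips from the same day share a culture, so you have three independent experiments. I'd reanalyze with day as a block, and a trend that is clear every day has a good chance of holding up.

1. Average the four coverslips for each condition on each day, giving 18 values. For colony counts, take log10 before averaging. Logs also suit absorbance readings if the effects are proportional and the values are comfortably above the blank.

2. In Prism, make a Column table with six columns for the conditions and three rows for the days. Run a repeated measures one-way ANOVA, matching across rows. With only three days, I'd assume sphericity and say so. Don't first normalize each control to 100%, since that removes its variance and the matching already handles differences between days.

3. Make the test for linear trend your main result, as your claim concerns dose. Prism treats the columns as equally spaced, so this tests a trend across dose order.

4. If you need claims about individual doses, use Dunnett's test against the control, reporting differences with 95% confidence intervals and adjusted P values. Low doses may lose significance, which doesn't undermine the trend.

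In R, the equivalent ANOVA is lm(y ~ day + dose) on the daily means, with both predictors as factors. A mixed model with random effects for day and day by dose is useful if coverslips are missing, but adds little to a balanced design.

On the figure, show the three daily means at each dose, with a different color for each day and lines connecting them. Add the overall mean and the SD of those three values. Individual coverslips can sit faintly behind them.

For the legend and rebuttal, you could write, "Points are means of four coverslips from each of three independent experiments. Bars show mean and SD (n = 3). Data were analyzed by repeated measures ANOVA, matched by experiment."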